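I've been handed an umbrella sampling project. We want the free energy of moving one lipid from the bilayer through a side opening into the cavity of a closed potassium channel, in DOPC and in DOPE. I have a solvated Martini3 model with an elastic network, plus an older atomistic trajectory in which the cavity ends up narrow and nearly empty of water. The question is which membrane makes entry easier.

Most people would seed windows from the solvated model and compare two profiles. But the network may prevent the narrowing that expels water, so I could be pulling a tail into a wet cavity when the closed state is dry. That can change the cost of entry and create a gap between membranes that disappears on drying. Good window overlap would not warn me.

I therefore need four profiles, with a wet and a dry cavity for each membrane. In the dry windows I'll remove cavity water and repel only water beads with V = ½k(R − r)² wherever their distance r from the cavity centre is below R. Short runs will let me tune R and k so that nothing else dries. Every window gets backbone restraints of about 1 kJ/mol/nm², because the sphere cannot follow the protein.

I'll report DOPC minus DOPE for each condition, with errors from independent builds. The approach rests on occupancy in a single channel, so I'll count water in every window. These profiles won't tell me how often the cavity dries.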